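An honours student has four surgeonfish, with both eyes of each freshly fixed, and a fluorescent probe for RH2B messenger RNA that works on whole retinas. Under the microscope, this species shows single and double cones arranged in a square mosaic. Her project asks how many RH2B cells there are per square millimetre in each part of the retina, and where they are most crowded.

Question 1. How are counts of probe-labelled cones produced, and what does that mean for her map?

Answer. A whole retina is permeabilized, incubated warm with probe and washed repeatedly. A cone is counted only if it stays attached and takes up label. Some apparently come away during this treatment, so density can be underestimated even when the remaining cells look excellent. Patchy losses can also shift the peak. Neither extra sampling nor adjusting for shrinkage recovers absent cones.

Question 2. How should she use the two eyes?

Answer. One tells her which cones express RH2B, and the other, left unhybridized, tells her how many there are. She marks orientation on both and hybridizes the first. Comparing fluorescence with brightfield in intact patches everywhere, she records the labelled cone type and the fraction positive.

She mounts the second with photoreceptors uppermost and runs an optical fractionator over about 200 systematic random sites, recording singles and pairs separately. She seeks a coefficient of error below 0.1 and samples peaks more closely. If nearly every pair has one RH2B member, then RH2B density = pairs ÷ frame area. For example, 40 pairs in 0.0025 mm² would mean 16,000 cells per mm². Gaussian smoothing matched to grid spacing gives the map from which she reads peaks.

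Question 3. What must she verify, and when would the procedure change?

Answer. Her mosaic should yield about two pairs per single cone. Since evidence for the shortfall is thin, she measures it as labelled density over morphological density in each region. With expression throughout the cone type, ratios below one suggest missing or unlabelled cells, although shrinkage can conceal them. She inspects any dip in brightfield.

With partial expression, she might multiply pair density by mean positive members per intact pair in the corresponding region, an untested step that assumes mirrored eyes and true negatives. Localized coexpression requires mapping the label itself in several fish, with densities treated as probably low. Very rare cells are plotted individually.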